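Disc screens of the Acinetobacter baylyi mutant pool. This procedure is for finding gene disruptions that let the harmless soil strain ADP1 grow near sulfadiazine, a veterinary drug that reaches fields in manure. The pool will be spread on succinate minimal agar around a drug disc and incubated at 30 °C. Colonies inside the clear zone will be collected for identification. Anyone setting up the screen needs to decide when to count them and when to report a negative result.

Do not end the first run at 48 hours. In laboratory E. coli on supplemented M63 at 37 °C, mutants resistant to sulfacetamide or sulfamethoxazole appear slowly within the zone. A week's incubation recovers them, though it is a customary allowance that has not been measured against earlier scoring. Our species, drug and medium lie outside that experience and may also need extra time, so establish the endpoint as follows.

1. Prepare three library plates and three parent-only plates. The parent shows what growth occurs without the library's mutations during a long incubation.
2. Match lawn density, agar depth and disc placement across all six, in case these influence when colonies appear.
3. Incubate for seven days in a humidified container, because the agar must not dry out. Do not shorten this on the strength of normal drug-free growth. The late E. coli mutants also grow normally without drug.
4. At 48 hours, photograph each plate and mark its zone edge. This fixes the counting area. Enter an empty zone as inconclusive, since resistant colonies may still be too small to see.
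5. Photograph daily through day seven and count colonies inside the marked edge. Daily counts reveal whether there is a delay, but do not explain it.
6. If library plates gain late colonies well beyond the controls, score when that excess levels off. Purify the late hits and retest them beside the parent for the full week, so that the retest does not miss them.
7. If library colonies come up early and no later excess develops, adopt 48 hours, because waiting adds nothing useful.
8. If both sets remain empty or become overgrown, record the timing as unresolved, because neither outcome excludes slow mutants.

Use the endpoint from step 6 or 7 for later screens. Until you have one, keep every run for seven days with its controls.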